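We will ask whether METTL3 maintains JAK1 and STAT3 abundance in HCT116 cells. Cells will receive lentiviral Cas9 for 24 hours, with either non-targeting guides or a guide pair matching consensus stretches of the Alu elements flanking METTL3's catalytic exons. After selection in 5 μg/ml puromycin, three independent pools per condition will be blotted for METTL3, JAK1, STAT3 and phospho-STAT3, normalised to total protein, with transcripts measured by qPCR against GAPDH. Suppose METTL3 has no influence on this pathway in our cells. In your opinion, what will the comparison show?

Let's imagine that we end up with lower JAK1 and STAT3, or no cells to blot, although the non-targeting pools look healthy. What could those controls have missed? They experience virus, Cas9 and puromycin, but their DNA is never cut, so we should look at what our targeting guides recognise.

Ordinarily we would worry about a few stray sites, with little chance of hitting this pathway. Here we have chosen Alu consensus sequence, and the human genome holds over a million Alu copies. Even allowing for divergence and the need for a PAM, each guide probably matches, roughly, thousands to hundreds of thousands of sites. Cas9 cannot distinguish the copies beside METTL3 from the rest. Tens of simultaneous breaks can already impair growth, so we are orders of magnitude beyond a tolerable load. HCT116 cells also have functional p53, and we should expect arrest, chromosome fragmentation and death.

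If we harvest early, we will be measuring dying cells. JAK1, STAT3 and phospho-STAT3 may well fall, possibly alongside METTL3, mimicking the dependence that we are testing. Normalising to total protein or GAPDH cannot correct this, and all three pools would share the artefact. If we wait for outgrowth, we will select rare cells that kept puromycin resistance but lost effective Cas9 or guide activity. Those will probably retain METTL3 and have roughly normal JAK1 and STAT3.

So we should expect the Alu-guide pools to largely die during or soon after selection while the controls grow, leaving no valid knockout comparison. Any difference in the remaining material would tell us about genome damage or survivor selection. We should redesign with unique guides in the catalytic exons, use a single-cut safe-locus control, confirm METTL3 loss and include a rescue. With that design, under our assumption, JAK1 and STAT3 should be unchanged.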